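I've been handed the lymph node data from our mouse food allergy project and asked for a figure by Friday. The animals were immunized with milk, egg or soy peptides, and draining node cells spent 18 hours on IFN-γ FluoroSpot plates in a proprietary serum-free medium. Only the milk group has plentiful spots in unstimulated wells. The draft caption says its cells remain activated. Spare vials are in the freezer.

That caption could credit the mice with something that happened on the plate. Milk-primed cells might respond to a medium ingredient that the other groups ignore. I'll thaw cells from every animal and run them overnight in both the original medium and supplemented RPMI without serum or added protein, using no peptide, irrelevant peptide and matching peptide. Support for this is slim and comes from splenocytes, so my node cells need viability and positive controls. If only the original medium reproduces the background, and matching-minus-no-peptide counts hold up in RPMI, I'll plot RPMI results for all groups and call the background medium-dependent.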